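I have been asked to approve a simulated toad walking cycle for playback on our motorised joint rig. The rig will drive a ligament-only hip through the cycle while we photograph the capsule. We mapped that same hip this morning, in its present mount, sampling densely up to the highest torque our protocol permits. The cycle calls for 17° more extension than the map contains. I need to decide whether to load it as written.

The joint I will be driving is the very one we mapped, with the same mounting and torque ceiling. If I were asking whether live toads walk this way, 17° would not settle it, since animals vary and living motion can exceed cautiously measured cadaver ranges. Here I am extrapolating to no other animal or condition, so the map is the right limit. I will decline the cycle as written, request one that stays within this hip's measured poses, and leave the torque cutoff on during playback.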